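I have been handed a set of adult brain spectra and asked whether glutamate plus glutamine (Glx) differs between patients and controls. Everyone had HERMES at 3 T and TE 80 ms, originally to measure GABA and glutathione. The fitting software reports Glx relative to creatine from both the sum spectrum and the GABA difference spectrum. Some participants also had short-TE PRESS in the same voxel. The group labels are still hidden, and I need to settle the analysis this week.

What stands out is that most of these people have Glx only from an edited, long-TE scan. The sum tempts me because it keeps every transient and subtracts nothing. But the difference spectrum uses every transient too, and in adults its Glx usually varies less between people. Sum Glx can also follow linewidth, perhaps because the weakened signal is hard to separate from its neighbors, although that explanation is untested.

More seriously, neither estimate reliably ranks people as PRESS does. A conversion factor would leave everyone in the same order, and tissue correction is no dependable repair.

1. I will ask whether short-TE PRESS can be acquired for everyone as the primary measure. Otherwise, the full-sample analysis is exploratory, particularly for any thalamic voxel.
2. For that analysis, I will prespecify difference Glx, with sum Glx as a sensitivity check. I will never pool estimates or take lower scatter as proof of accuracy.
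3. While blinded, I will calculate each coefficient of variation (CV = SD/mean) and correlation with linewidth, by region and scanner. Extra spread in the same people suggests noise. I will also inspect frequency drift, which alters Glx co-editing.
4. I will judge our numbers against 16 × (CV/d)² per group, with CV and the expected difference d in percent, for 80% power at two-sided α = 0.05.
5. In the PRESS subset, I will calculate a consistency intraclass correlation and a Spearman correlation controlling for linewidth. I will regress paired percentage differences on pair means, where a slope suggests proportional bias. Substitution requires consistency above about 0.75.
6. After unblinding, I will compare spectral quality between groups and adjust the Glx comparison for linewidth and scanner.

Results are mixed across laboratories, so I need these checks to tell me whether the pattern holds with our software.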